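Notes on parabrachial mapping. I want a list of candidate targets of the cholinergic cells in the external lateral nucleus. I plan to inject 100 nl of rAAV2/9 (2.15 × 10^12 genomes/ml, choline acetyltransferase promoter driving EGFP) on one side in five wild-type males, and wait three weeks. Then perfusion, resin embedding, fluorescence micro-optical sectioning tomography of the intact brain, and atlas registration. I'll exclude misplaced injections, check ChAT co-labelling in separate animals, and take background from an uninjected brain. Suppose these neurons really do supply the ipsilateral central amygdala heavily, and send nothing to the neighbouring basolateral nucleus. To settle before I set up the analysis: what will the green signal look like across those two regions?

Expect a dense green fibre plexus in the central amygdala on the injected side, with the basolateral nucleus at or near the background of the uninjected brain. The signal should be strongest in the lateral and capsular divisions, where external lateral parabrachial axons typically end, and should fall sharply at the basolateral border.

EGFP fills the axons of transduced cells, and three weeks is normally enough to label them this far forward. The tomography resolves individual fibres, so the boundary should be clear, although registration error may assign a thin rim of central signal to the basolateral side.

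Since the label fills shafts as well as terminals, could passing fibres distort the picture? They would matter if they made an uninnervated region look like a target. Here the central amygdala really is supplied, so any fibres in transit only add to a correct positive. To spoil the contrast, a substantial bundle would have to cross the basolateral nucleus, but parabrachial axons approach from the medial side and reach the central nucleus without doing so. A few stray fibres would look nothing like a branched, varicose terminal field. The aim is also a candidate list, which does not require proof of synapses.

For the analysis, measure background-corrected fibre density per region and hemisphere in each mouse, checking the shared border against the raw images. The ipsilateral central amygdala should make the list, and the basolateral nucleus should not.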